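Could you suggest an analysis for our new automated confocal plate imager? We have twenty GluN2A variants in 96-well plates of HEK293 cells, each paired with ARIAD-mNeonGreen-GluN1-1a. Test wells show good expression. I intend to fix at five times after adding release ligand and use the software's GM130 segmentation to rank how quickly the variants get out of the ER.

A Golgi signal appears only when enough released receptors occupy that compartment simultaneously. GluN1/GluN3A does this, but GluN1/GluN2A reaches the surface without measurable enrichment, so your software would probably rank noise.

Give each variant untreated wells and 60-minute release wells. Label fixed, unpermeabilized cells with anti-mNeonGreen and a far-red secondary. Segment whole cells, subtract backgrounds, and rank by far-red/green relative to released wild type.

Reports conflict, so devote one pilot plate to both assays. If GluN3A's Golgi signal rises by 30 minutes while wild-type GluN2A stays flat yet surfaces, proceed.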